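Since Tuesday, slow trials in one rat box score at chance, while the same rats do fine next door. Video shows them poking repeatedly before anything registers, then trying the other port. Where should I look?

Start with that box's nose-poke sensors. One is probably missing pokes, so a correct choice gets logged late, or as an error when the rat switches sides.

- Clean and realign the infrared emitter and detector, since dust, hair or a nudged bracket can make detection marginal.
- Reseat the connectors and wiggle the cables while watching the live input, looking for chewed or loose wires.
- If the input responds but nothing is logged, compare minimum poke duration and debounce settings with next door.

Twenty quick, shallow pokes per port with a dummy snout should expose it. If unsure, swap ports between boxes: replace the port if the fault follows, and try another input channel if it stays.

Ask what was cleaned or updated Tuesday, and flag all that box's sessions since. After the repair, check for learned side biases.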